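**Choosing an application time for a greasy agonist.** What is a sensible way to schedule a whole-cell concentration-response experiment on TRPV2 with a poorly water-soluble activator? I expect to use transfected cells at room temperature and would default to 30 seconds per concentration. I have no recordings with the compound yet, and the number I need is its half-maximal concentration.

**Accepted answer:** Let a short pilot set the timing. With the cannabinoid C16 and rat TRPV2 in HEK293T cells, earlier heating makes currents much bigger, but they are still increasing after minutes at 25 °C. Getting an apparent half-maximal concentration there takes one ramp to about 60 °C, followed by recording at 42 °C. Your pairing may or may not be as slow. If it is, 30-second readings will miss much of the current and could misplace the curve's midpoint.

Begin by seeing whether that ramp, given without agonist, enlarges your response, and retain it only if it does. Use a new coverslip for each heated cell. Next, expose a few cells at 25 °C to a low concentration and your highest, for two to three minutes apiece. Include a vehicle control.

If both responses are measurable and settle within 30 seconds, keep your default. If either is too small or still growing, repeat at 42 °C, and collect the curve there if measurable currents settle over a stable baseline. If they keep growing, check compound delivery and report fixed-time responses.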